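A hasty observer of isolated leaf cells kept dark may call a tagged protein a resident of the chloroplast's fluid interior. It can really be an internal membrane protein, stranded probably because insertion needs the proton gradient that light supplies. Any correctly addressed protein may likewise be seen where its journey stopped.

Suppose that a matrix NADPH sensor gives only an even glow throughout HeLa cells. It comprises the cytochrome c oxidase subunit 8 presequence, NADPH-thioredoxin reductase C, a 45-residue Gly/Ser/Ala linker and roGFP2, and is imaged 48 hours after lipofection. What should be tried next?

The glow, like the leaf protein's fluorescence, proves production without arrival. Blaming the presequence would waste a round of cloning on the wrong part. The remedy here lies in the cargo instead of the lighting: this sensor fails to accumulate in mitochondria with 45 linker residues, but gets there with 30 and senses NADPH equally well. The reason is unknown.

1. Cut the Gly/Ser/Ala linker to 30 residues, retaining the presequence and both catalytic domains.
2. Image the old and new constructs against a mitochondrial marker.
3. Confirm that the localized version responds when NADPH supply is perturbed.
4. Consider stronger presequences or other linker compositions only after this comparison.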